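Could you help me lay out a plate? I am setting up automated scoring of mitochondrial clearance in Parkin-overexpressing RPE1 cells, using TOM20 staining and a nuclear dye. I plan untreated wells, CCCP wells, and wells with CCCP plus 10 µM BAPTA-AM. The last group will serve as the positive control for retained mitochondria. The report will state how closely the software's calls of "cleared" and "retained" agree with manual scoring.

Your 10 µM dose suits this job. It causes trouble when a block of clearance is offered as evidence that mitophagy specifically needs Ca²⁺, because it also markedly reduces general autophagic flux in these cells. Your BAPTA-AM wells only have to supply cells that keep their mitochondria after CCCP. They will do that whatever the mechanism, so you can run the usual validation.

1. Seed all wells at one density, sparse enough for the software to separate neighbouring cells. Spread replicates of each condition across the plate so that position does not track treatment.

2. Prepare vehicle, CCCP at your established concentration, and CCCP plus 10 µM BAPTA-AM. Match the solvent concentration throughout.

3. Treat for 3 h, wash, and leave the cells in fresh medium for 21 h. Give every well the same medium changes.

4. Fix and stain the whole plate together. Include a well without primary antibody to define background.

5. Choose an exposure that does not saturate the brightest mitochondria, and hold it constant. Image fields at preset positions.

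6. Confirm by eye that the controls worked. Untreated cells should have a mitochondrial network, many CCCP-treated cells should have lost their signal, and the BAPTA-AM wells should show strong retention.

7. Have someone who cannot see the conditions label a random sample of cells, using written criteria. Exclude dead or badly segmented cells by the same rule in every group.

8. Tune the software's threshold on one set of wells, then lock it and test it on a separately prepared plate.

9. Report the fraction of manually labelled retained cells that the software calls correctly, and do the same for cleared cells.

Describe the BAPTA-AM wells as a positive control for mitochondrial retention, and go ahead at 10 µM.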